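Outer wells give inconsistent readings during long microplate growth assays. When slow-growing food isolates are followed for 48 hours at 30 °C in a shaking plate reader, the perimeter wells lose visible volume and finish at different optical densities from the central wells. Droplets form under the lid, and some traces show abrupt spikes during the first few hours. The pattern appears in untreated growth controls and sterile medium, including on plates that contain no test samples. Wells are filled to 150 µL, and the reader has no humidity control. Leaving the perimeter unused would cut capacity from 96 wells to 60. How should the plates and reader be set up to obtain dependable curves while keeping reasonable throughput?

Control evaporation and lid condensation first, since these explain the edge differences and probably the early spikes.

- Use plates with a perimeter moat, filled with sterile water as the manufacturer directs. This can keep all 96 wells usable.
- Raise the fill to 200 µL if it does not splash, and tape the lid edge, leaving small gaps for air.
- Prewarm the plate, lid and medium to 30 °C, which also reduces bubbles. Set the upper heater 1 to 2 °C warmer if possible.
- If fogging persists, coat the lid with 0.05% Triton X-100 in 20% ethanol, drain it and dry it aseptically.
- Read every 15 to 20 minutes, shaking briefly beforehand unless the isolates need continuous aeration.

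A clear gas-permeable membrane is a good alternative for aerobes, although it still loses some water. An impermeable optical seal suits non-gassing isolates that need little oxygen.

Validate with a 48-hour run of one isolate, with blanks at both edge and centre. Weigh the plate before and after, aiming for under about 5% liquid loss and matching growth rates.

If edges still differ, fill the outer 36 wells with water and use the inner 60. Spread replicates across positions either way, and recover throughput by keeping extra plates in a humidified incubator for periodic readings.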